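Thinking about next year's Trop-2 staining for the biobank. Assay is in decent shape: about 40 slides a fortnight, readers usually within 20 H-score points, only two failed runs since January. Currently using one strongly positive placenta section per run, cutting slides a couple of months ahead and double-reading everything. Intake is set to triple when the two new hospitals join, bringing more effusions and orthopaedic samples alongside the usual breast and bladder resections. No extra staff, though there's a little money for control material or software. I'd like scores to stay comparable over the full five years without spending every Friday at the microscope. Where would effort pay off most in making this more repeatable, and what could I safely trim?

Put the money into controls first. Strong placenta can look fine while weak tumours fade, so add a small array of negative, low, medium and high tumours or cell lines to every run. Make enough for five years, chart the H-scores, and overlap old and new blocks and antibody lots.

Next, cut sections within a week or two of staining, since storage can reduce signal. If you must cut ahead, keep them sealed with desiccant in the cold, and check them once against fresh sections.

Before the hospitals join, agree on 6 to 72 hours in buffered formalin, formalin-fixed cell blocks for effusions and EDTA for bone. Record preparation for every sample, and compare about ten pairs per new preparation where you can. Analyse acid-decalcified or alcohol-fixed material separately.

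Double-reading is what I would trim. Keep it for a random 10%, difficult or near-cutoff cases, and the first 20 or so of each new sample type. At 120 slides a fortnight, that should soon mean fewer second reads than you do now. Have everyone rescore 20 fixed reference cases twice a year to catch shared drift, and recalibrate if differences regularly exceed 20 points.

Software can wait unless you already have a scanner. If you do, QuPath is free and worth trying on the controls first, where it will track intensity with little effort.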